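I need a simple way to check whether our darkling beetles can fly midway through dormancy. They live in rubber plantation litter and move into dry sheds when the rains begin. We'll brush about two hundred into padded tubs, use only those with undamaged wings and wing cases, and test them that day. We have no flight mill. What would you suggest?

Most people would worry about wings torn during collection, but you are using only undamaged animals. My concern is that a simple bench test can omit the very condition that brings a response out, giving a convincing false negative. An antifungal can appear inactive against Cryptococcus in air yet work at the carbon dioxide level of tissue, possibly because the membrane changes.

For your beetles the missing condition would be wetness, and the customary toss could suggest that none can fly.

Capable fliers may not react to tossing at all while dormant. They will fly from a wet surface, probably to regain dryness. Lay an earthen tile in a tray, away from the walls, and pour in water until it is half covered. Add about twenty beetles at a time. Time takeoffs in a pilot, fix a cutoff well beyond the slowest, and count those that leave by air.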